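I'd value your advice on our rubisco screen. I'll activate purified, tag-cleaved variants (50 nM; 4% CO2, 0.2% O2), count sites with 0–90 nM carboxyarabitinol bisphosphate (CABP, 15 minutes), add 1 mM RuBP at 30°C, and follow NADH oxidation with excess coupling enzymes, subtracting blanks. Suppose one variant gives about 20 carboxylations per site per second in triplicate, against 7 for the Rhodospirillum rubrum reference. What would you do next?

If this hit eventually proved ordinary despite clean blanks and a sensible reference, either its rate would have been overstated or its sites undercounted, by nearly threefold.

The site count is the step the reference cannot fully validate, because CABP affinity varies between rubiscos. However, weak or incomplete binding, or displacement by RuBP, means more inhibitor is needed to suppress activity. That overestimates sites and lowers the calculated turnover. Degraded CABP does the same, and a stock concentration error largely cancels against the reference. A roughly linear titration approaching zero activity leaves little room for a threefold undercount.

Alternatively, something in this preparation could oxidise NADH without carboxylation. It would have to supply about two thirds of the signal, escape the blanks and also disappear with CABP, which is unlikely. Oxygenation does yield phosphoglycerate and is CABP-sensitive, but these gases give a dissolved CO2 to O2 ratio of roughly 500, making it negligible. Limiting coupling enzymes would understate a fast rate, while an error in the two-NADH-per-carboxylation conversion would also affect the reference, whose value is reasonable.

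The variant is therefore most likely a real fast carboxylase, about three times the reference under these conditions. The next step is to advance it to direct radiolabelled CO2 fixation across a CO2 concentration series, with sites counted by labelled CABP binding and R. rubrum alongside. Turnover near 20 per second should hold. Measuring CO2 affinity, oxygen inhibition and CO2/O2 specificity will then show whether that speed is useful in air.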